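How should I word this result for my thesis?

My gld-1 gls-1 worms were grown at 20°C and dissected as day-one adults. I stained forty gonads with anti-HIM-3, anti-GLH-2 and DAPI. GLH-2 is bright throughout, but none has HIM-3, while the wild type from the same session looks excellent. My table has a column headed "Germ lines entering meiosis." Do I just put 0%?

Counting HIM-3-positive gonads is standard, but it fails in gld-1 gls-1, where germ cells enter meiosis without detectable HIM-3. It can make full entry look like a total block. Your controls establish antibody activity and penetration, but cannot show that a mutant missing RNA regulators still expresses the marker.

Dissect a new batch about 24 hours after mid-L4, alongside wild type, and stain with anti-phospho-SUN-1, anti-REC-8 and DAPI. The antibody must be phospho-specific, since premeiotic cells also contain SUN-1.

Working from the distal tip, find where nucleoplasmic REC-8 falls sharply and nuclei turn crescent-shaped. Score the gonad positive if nuclei past that point have phospho-SUN-1 at their envelopes. Isolated stained nuclei may be mitotic and do not suffice. Pachytene and gametes are not required. Score it negative only if nucleoplasmic REC-8 persists throughout without crescents or meiotic staining.

Put that positive fraction in your table and name the markers. The HIM-3 loss is known from just one allele combination, so let this stain decide for yours.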